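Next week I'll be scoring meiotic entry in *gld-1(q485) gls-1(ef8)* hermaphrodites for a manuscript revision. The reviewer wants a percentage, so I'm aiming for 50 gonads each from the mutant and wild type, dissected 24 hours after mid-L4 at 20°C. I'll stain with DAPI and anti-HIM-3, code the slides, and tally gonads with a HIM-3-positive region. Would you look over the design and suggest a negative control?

The pairing of *gld-1(q485) gls-1(ef8)* with a HIM-3 readout is what needs changing. Essentially every germ line of this genotype enters meiosis, yet HIM-3 staining is undetectable. Your tally would suggest a complete block, however carefully you coded the slides.

Keep your staging, and stain for phosphorylated SUN-1 (1:1000) and REC-8 (monoclonal, 1:20) along with DAPI. Use secondaries at 1:500 and monitor penetration with anti-GLH-2 at 1:200.

Trace each arm from its distal end until nucleoplasmic REC-8 diminishes and crescent-shaped nuclei emerge. Tally the gonad as entering if a stretch of pSUN-1-positive nuclei goes with that transition. A few scattered positives are insufficient, but leftover REC-8 is acceptable. Classify an arm as blocked only if nucleoplasmic REC-8 runs from end to end without meiotic shapes or marker signal.

Your negative control should be *gld-3 nos-3*, which shows no entry by DAPI; verify on your slides that it also lacks marker staining. Skip *gld-2 gld-1*, since about two thirds of those germ lines enter meiosis. Give the reviewer the percentage entering as judged by pSUN-1, REC-8 and nuclear shape.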